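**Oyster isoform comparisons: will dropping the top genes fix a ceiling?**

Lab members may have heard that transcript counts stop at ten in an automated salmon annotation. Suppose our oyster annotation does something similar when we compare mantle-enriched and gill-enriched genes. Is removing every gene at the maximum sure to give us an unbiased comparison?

No. Exclusion is workable, but it has not been shown to reduce bias.

1. Tabulate transcripts per gene in the complete, unfiltered oyster GTF, looking for a sudden stop or pile-up. The known ceiling concerns Ensembl's Ssal_v3.1, release 112, so ours needs its own check.
2. If you find one, compare with and without those genes, removing them from the background too. Exclusion lowers the means, which then describe only genes beneath the ceiling.
3. Keep those genes in expression analyses and plots. Because their counts mean "this many or more", label them accordingly and report their fraction in each set.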